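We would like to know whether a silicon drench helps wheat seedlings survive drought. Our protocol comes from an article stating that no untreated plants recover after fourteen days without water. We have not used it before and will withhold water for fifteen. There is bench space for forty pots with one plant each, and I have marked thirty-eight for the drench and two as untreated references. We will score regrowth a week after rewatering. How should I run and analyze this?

Give half the bench to controls, assigning twenty pots at random to each group, on the assumption that some untreated wheat will recover. Drying depends on pots, soil and air, so fifteen days in your room could spare a large share of the plants. If half can survive unaided, both of your two references would still die a quarter of the time, while about nineteen drenched plants would regrow with no help from silicon.

Next, see what supports the article's claim. Count only untreated plants dried under comparable conditions. If there were n and none recovered, survival has a one-sided 95% upper limit of 1 − 0.05^(1/n). That comes to 95% for one plant, 63% for three and 10% for thirty. An unstated n leaves the claim unverified, and adding a day does not verify it.

Then check what forty pots can detect. The number per group is roughly 16p(1 − p)/d² + 2/d, with p the average of the two survival rates and d the gap between them. This gives 80% power at two-sided 5% significance. Twenty per group is enough for 80% against 30%, but 80% against 50% needs nearly fifty. Nobody can give you the untreated rate in advance, so a preliminary run without the drench is worthwhile. Should you lose bench space, keep to one dose and never go below six per group, which detects only a huge benefit.

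Before you stop watering, decide how to measure injury in both groups, for example by scoring crown browning and root damage. New leaves alone prove neither protection nor an unharmed plant.

Finally, apply Fisher's exact test to the two groups that dried side by side, and report survivors out of the total for each. Lean on the article's baseline only if your conclusion stands with untreated survival set at its upper limit.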